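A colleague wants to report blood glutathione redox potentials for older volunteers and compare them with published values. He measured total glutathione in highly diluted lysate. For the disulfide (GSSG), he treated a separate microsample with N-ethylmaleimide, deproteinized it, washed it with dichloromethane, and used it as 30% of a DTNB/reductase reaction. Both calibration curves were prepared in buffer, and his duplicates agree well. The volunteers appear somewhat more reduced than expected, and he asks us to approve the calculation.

The potentials should wait, because the GSSG values are probably about half what they should be. Dichloromethane extraction depresses reductase activity, apparently through dissolved solvent, and his standards escaped that treatment. The total glutathione assay escaped it too, so the error does not cancel. Duplicates cannot reveal it.

The potential is E = E°′ + (RT/2F) ln([GSSG]/[GSH]²), where GSH is reduced glutathione and concentrations are molar. Halving GSSG makes E about 9 mV too negative and roughly doubles the GSH/GSSG ratio.

He should not simply double his values, since the size of the loss is not widely established. He can measure it by running fully processed standards beside buffer standards, then recalibrate under the original conditions. That corrects bias without recovering sensitivity.

For new samples, he should extract the acid supernatant three times with five volumes of 1-octanol, discarding the top phase, and neutralize it. This keeps about 95% of the rate and needs no evaporation, whereas chloroform or ethyl acetate would worsen matters. He should process standards alike, calculate GSH as total minus twice GSSG, and recompute E.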